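When does a sample stop changing? An egg containing the drug metronidazole can lose over half of it during a month of refrigeration. Nobody knows the mechanism, and freshly spiked controls look fine because they never experience the wait.

Nor is boiling always final. SpyCatcher and SpyTag, two partners that bond permanently, can apparently continue joining in stored gel samples after heating in detergent, possibly because SpyCatcher refolds. Coupling then reads too high. These cases share a pattern, in which the measurement includes changes made after a step trusted to prevent them.

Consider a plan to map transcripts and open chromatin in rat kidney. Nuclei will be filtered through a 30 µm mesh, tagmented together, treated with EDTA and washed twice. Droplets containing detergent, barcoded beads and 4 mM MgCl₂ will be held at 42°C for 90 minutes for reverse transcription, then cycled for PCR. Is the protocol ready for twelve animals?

The EDTA and washes correspond to the chilling or boiling, and the 90 minutes to storage. The closer match is SpyCatcher, since potential reactants remain together. Magnesium probably reactivates retained Tn5 just as detergent releases DNA, and surviving adapters may prime extra products. In mouse fibroblasts, going from 2 to 4 mM raises RNA recovery while lowering the ATAC fraction of reads in peaks (FRiP). If kidney behaves similarly, faint regulatory sites could sink into background.

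A gel can be run at once, but reverse transcription takes time, so the mix needs amending. Keep 4 mM MgCl₂ and include 1 µM decoy duplex that the primers cannot amplify, plus 0.5 µM adapter-complementary oligonucleotide with a blocked 3′ end, all final in the droplet. Test one kidney preparation at 2 mM and at 4 mM with neither, either or both additives. Commit the twelve animals once the supplemented mix, at matched depth, retains the RNA gain with FRiP near the 2 mM value.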